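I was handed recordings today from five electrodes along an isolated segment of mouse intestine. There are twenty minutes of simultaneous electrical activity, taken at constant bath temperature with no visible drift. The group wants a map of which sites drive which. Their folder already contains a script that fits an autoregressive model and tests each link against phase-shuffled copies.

Physiological signals can be coupled nonlinearly, and a few such couplings can fill a linear causality map with false links, even between uninvolved sites. Phase shuffling won't protect me.

I'll also run partial mutual information on mixed embedding (PMIME), adding each site's most informative lagged predictors until nothing significant remains. If the script's map is far denser and conflicts with it, I'll distrust that whole map. PMIME could itself miss coupling confined to the slow-wave band, though. Since labs report mixed results, I'll check both against matched simulations with known wiring.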